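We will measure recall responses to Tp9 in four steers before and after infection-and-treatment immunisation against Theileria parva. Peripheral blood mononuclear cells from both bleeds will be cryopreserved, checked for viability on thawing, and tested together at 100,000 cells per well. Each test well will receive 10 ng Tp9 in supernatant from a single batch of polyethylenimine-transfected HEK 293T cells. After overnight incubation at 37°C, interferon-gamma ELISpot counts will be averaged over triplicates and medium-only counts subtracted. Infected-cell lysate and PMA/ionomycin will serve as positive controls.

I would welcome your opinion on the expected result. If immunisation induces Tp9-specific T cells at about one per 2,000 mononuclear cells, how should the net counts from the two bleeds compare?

I begin with what makes a spot, which is one cell releasing enough interferon-gamma, whatever prompted it. One specific cell per 2,000 gives 50 in a well of 100,000, so that is the approximate ceiling for the Tp9 contribution.

Could the supernatant produce spots by itself? It contains human proteins and possibly traces of DNA and polyethylenimine, which might stimulate NK or gamma-delta cells, and subtracting medium-only wells would not remove that. However, both bleeds meet the same batch at the same dose in the same run. If there were no Tp9 memory, I would expect similar counts before and after, even if both were above zero. To mimic the result, immunisation would have to add tens of spots per well against the contaminants. The steers receive tick-derived parasite material, with no exposure to HEK cells, so such priming is unlikely. Lingering innate activation could contribute during the acute reaction, but should be small after recovery. Mock-transfected supernatant would confirm this, although I would not expect it to change the comparison.

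Could real responders be missed? Thawing costs some function, and soluble protein is presented to CD4 cells more efficiently than to CD8 cells. A response that was mostly CD8 would therefore be undercounted and would be better measured with peptides. Still, this immunisation induces CD4 responses too, and the mononuclear cells include monocytes that can process protein overnight. The dose, roughly 50–100 ng/mL in usual well volumes, is modest but plausible for memory cells. I would expect these factors to trim the count without erasing it.

I expect the post-immunisation bleed to be clearly higher, by a few tens of spots and up to about 50 per well, or 500 per million cells. Pre-immunisation net counts should be near zero or show a low supernatant background common to both bleeds.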